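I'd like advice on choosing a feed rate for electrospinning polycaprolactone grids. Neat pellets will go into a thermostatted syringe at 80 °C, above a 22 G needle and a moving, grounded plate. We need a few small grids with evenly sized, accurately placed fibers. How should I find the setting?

Heat damage is a common fear, but 80 °C is mild for this polymer. A subtler issue in any rate search is whether the first instability conceals a better range beyond it. Ethyl cellulose in aqueous ethanol, for example, spins poorly near 10 mL/h but well at 100–150 mL/h, probably because rapid flow prevents the tip from drying while evaporation in flight solidifies the jet.

That explanation requires a volatile solvent, and your melt has none. It solidifies by cooling, so there is no tip drying to outrun. Tune it in the ordinary way. Begin at around ten microliters per hour, let the jet settle after each small adjustment, and back off when it pulses. Then set the plate speed just high enough to lay straight fibers.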